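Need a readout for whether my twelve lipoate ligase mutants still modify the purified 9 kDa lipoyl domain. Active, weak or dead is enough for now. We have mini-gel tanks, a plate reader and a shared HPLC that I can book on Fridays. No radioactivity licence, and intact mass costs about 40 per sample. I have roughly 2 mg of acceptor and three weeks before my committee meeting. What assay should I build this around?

I'd use a native gel shift. Lipoylation removes a lysine's positive charge, so the modified domain runs ahead of the apo form, and all twelve mutants fit on one 15-well gel with controls.

Start with 20 µL reactions containing 20 µM domain, 1 µM ligase, 0.5 mM lipoic acid, 2 mM ATP and 2 mM MgCl2 in 25 mM phosphate, pH 7, at 30 °C. Remove half at 10 minutes and the rest at two hours, stopping with 20 mM EDTA. Run on a 20% Tris-glycine gel without SDS or boiling, keep it cool and stain with Coomassie. Each reaction uses under 4 µg of acceptor.

Spend the first few days on wild type, adjusting enzyme until it just finishes at 10 minutes. Mutants that are mostly shifted by then are active, those that need longer are weak, and those unshifted at two hours are dead at that sensitivity. Include wild-type and no-ATP lanes on every gel.

Check the acceptor alone first, because E. coli can lipoylate some during expression. Intact mass on the starting domain and wild-type product would confirm your band assignments for about 80.

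If the bands won't separate, try SDS-PAGE despite the tiny mass gain. Mass predicts mobility poorly for small acidic proteins, and the related E. coli GcvH runs visibly faster once octanoylated. Your lipoylated domain may not shift, so first check that a mixture of apo domain and wild-type product gives two bands. If that fails too, or you need to detect trace activity, blot with an anti-lipoic acid antibody. Keep the Friday HPLC for quantifying interesting mutants later.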